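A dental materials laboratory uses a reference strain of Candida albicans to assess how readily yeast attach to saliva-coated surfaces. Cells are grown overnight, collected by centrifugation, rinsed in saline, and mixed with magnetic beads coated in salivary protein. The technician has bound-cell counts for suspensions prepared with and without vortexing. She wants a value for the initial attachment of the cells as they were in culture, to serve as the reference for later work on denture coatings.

Start from what each count contains. Let U be the binding of cells taken straight from culture. C. albicans carries Als adhesins, which force is thought to gather into patches that bind more strongly. If centrifugation and resuspension change binding by a factor a, and saline changes it by c, the unvortexed count is a × c × U. Vortexing contributes another factor, b. Dividing one count by the other recovers b, but no amount of replication isolates U.

Nor can a be assumed to equal one. In baker's yeast displaying Als5p, it can approach two after a single spin. Vortexing does activate C. albicans, but the size of any pelleting effect in this species has to be measured.

It follows that the way to obtain U is to omit both the spin and the change of liquid.

1. Grow the cells in a buffered medium that also serves for the assay, such as synthetic medium with 50 mM MES at pH 5.5.
2. Determine density on a sample that is then discarded, and make any dilution gently in the same medium.
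3. Swirl lightly and transfer 1 mL slowly to each tube.
4. Add one bead per ten cells and shake at 170 rpm for a fixed period no longer than ten minutes. Longer shaking introduces an activation factor of its own.
5. Capture the beads with a magnet, rinse once gently, and release the cells for twenty minutes in 1 M NaOH. Remove the beads and read OD600 against a calibration for this strain. The result is U, including aggregated cells.

To find the handling factors, also assay cells spun and returned to their own medium (S), and cells additionally vortexed for one minute at 2,500 rpm (V). Use triplicates from two or more cultures. Then S/U = a, and V/U = a × b, the total inducibility.

If the coating work requires saline, rehearse the transfer with the culture's own medium, which makes c equal to one. Adopt that transfer only if it reproduces U within the precision required.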